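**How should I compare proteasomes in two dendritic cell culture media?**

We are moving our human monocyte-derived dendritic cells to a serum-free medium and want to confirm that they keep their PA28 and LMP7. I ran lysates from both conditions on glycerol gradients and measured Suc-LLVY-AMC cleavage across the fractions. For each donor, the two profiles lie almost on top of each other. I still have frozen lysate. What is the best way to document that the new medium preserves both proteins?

**Best answer**

Thaw that lysate and blot every sample for PA28β and LMP7, with a loading control. Overlapping profiles cannot establish that either protein is still there.

In mouse macrophages, gradient activity can stay close to normal without PA28α/β, although the evidence is thin. When LMP7 is missing, standard β5 takes its place and also cuts your substrate. Labs differ on whether cleavage then falls, holds or rises, and nobody knows why.

Your human cells may behave differently, so test this with unedited, PA28-knockout and LMP7-knockout cells, as closely matched to yours as possible. Load equal protein on the gradients, locate the peak in the unedited control, and divide each sample's summed peak activity by the control sum. Use activity thresholds only if the knockouts separate beyond replicate scatter, and remember that partial depletion may act differently.

Base your media comparison on the bands. A weaker band indicates depletion even when the peak is normal. PA28β can miss selective PA28α loss or failed docking, so add a PA28α blot or native gels if those matter to you.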